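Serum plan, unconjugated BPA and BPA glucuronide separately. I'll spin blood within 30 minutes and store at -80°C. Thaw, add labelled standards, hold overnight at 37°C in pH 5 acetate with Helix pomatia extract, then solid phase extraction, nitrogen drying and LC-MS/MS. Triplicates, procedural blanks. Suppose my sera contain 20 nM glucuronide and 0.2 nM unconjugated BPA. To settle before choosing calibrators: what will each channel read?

I'll follow one BPA glucuronide molecule through this. It should survive the prompt spin and storage at -80°C well. After thawing, though, it spends the night at 37°C and pH 5 with Helix pomatia extract, which is rich in β-glucuronidase and also contains sulfatase. Those are the conditions used to deconjugate it deliberately. By morning it has lost its sugar, and it passes through extraction and drying as ordinary BPA, indistinguishable from the 0.2 nM that was free originally.

Could enough survive to matter? Incomplete digestion might leave a small glucuronide peak, but converting just 1% would already double the free BPA, and I expect nearly complete conversion. Procedural blanks would reveal BPA from plastics or the extract, but would not flag this conversion because they contain no glucuronide.

The labelled standards go through the same night. Labelled glucuronide will be cleaved too, leaving that channel without a usable internal standard. If it carries the same label as my BPA standard, it will also swell that standard's signal and bias the calculated BPA low, unless I account for it.

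So I expect the glucuronide channel to read near zero and the BPA channel about 20.2 nM, roughly 4.6 ng/mL, plus any BPA released from sulfate and any background. That is total BPA, about a hundred times the unconjugated value.

To measure the two separately, I would omit the enzyme and overnight incubation, add distinguishably labelled standards to cold serum, and extract promptly with a method that retains the polar glucuronide. I would then calibrate BPA over roughly 0.05–2 nM and authentic glucuronide over 1–100 nM, with blanks well below 0.2 nM. The two must separate chromatographically, since glucuronide can fragment to BPA in the source. A separate digested aliquot, calibrated around 20 nM, would provide a check on the total.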